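An output that needs only a little activity stays high while that activity drains away. Two things I've read illustrate this.

Membrane researchers judge a protein's attachment to lipid rafts by whether it resists detergent. In the cold, even feeble attachment suffices, so a weakened mutant looks normal. Near 20°C, the weak association can give way while the normal one holds.

Yeast can grow on less spliced reporter product than a blot can detect. A colony and a blank lane may thus describe the same cells, because the assays have different requirements. A graded series of reporters finds the useful range for each.

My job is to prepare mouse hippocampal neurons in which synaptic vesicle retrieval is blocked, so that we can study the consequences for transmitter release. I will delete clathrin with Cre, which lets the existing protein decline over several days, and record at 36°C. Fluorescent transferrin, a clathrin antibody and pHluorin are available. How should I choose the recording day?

I must decide when a dwindling supply has become inadequate, and an undemanding process will keep running after a demanding one stops. Transferrin uptake resembles the blot, which goes blank first. Retrieval resembles growth, or resistance to cold detergent. Choosing by transferrin could give me neurons that still recycle, and I would wrongly decide that release can do without retrieval. My graded series must vary the protein itself.

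Retrieval can remain close to normal at one quarter of control clathrin, despite largely abolished transferrin uptake, and collapse at one eighth, even at physiological temperature. Reports conflict, so I'll test this here. From about 70% loss, I'll measure uptake and initial pHluorin decay daily, continuing to at least 90%. I'll plot each against clathrin staining relative to untransfected neighbours, and record at a residual level where retrieval itself has failed, provided that one appears.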